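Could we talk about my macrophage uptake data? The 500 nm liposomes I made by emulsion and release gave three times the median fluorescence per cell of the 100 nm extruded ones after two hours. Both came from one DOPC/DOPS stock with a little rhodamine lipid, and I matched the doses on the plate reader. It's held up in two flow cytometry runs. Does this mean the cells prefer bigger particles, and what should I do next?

Not yet. The two preparations may no longer have the same composition. Fusion and release from fluorinated oil can lose DOPC and rhodamine lipid in preference to PG. If your PS is enriched like PG, which needs checking, that alone could raise uptake, since macrophages recognise PS. Matching fluorescence would also deliver more PS and somewhat more total lipid.

Measure PS, PC and dye in both preparations by LC-MS with internal standards. If PS is enriched, extrude controls at the measured composition, and dose by phosphate assay in phosphate-free buffer. At equal lipid, the 500 nm dose contains about 25 times fewer particles.

Emulsion release can also leave oil and surfactant in the membrane. If you used Krytox, its negative charge could increase uptake through scavenger receptors. I'd extrude half of a released batch to 100 nm and compare it with the untouched half and your usual extruded liposomes. If uptake falls to the usual level, size is the likely explanation. If it stays high, suspect composition or residue. Check size and zeta potential on all three, and match doses after extrusion. Correct uptake for fluorescence per lipid, reading aliquots in detergent to remove scattering and quenching differences.

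Include a 4 °C control, since flow also counts surface-bound vesicles, and confirm internalisation by confocal. Keep the same buffer inside and outside, because large sucrose-filled vesicles settle onto cells and raise the delivered dose.

If size holds up, run a dose series at 30 minutes and two hours with three independent batches, and plot uptake against both lipid dose and particle number.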